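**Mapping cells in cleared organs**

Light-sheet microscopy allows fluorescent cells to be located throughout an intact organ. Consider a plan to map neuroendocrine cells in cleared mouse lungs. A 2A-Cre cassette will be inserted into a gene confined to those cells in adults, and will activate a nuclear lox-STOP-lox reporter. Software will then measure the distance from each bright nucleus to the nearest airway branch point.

Adult expression cannot establish which nuclei will glow. Excision is inherited, and constitutive Cre can label a whole mouse even when a direct reporter at that locus marks one adult cell type.

First inspect RNA-seq stage by stage from oocyte through early post-implantation, since silence before implantation does not clear a gene. Where transcripts appear, expect broad recombination and map with a direct reporter. Even with a blank profile, examine lung and unrelated organs in the first reporter litter beside Cre-negative littermates. Begin mapping once labeling is confined to marker-confirmed neuroendocrine cells.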